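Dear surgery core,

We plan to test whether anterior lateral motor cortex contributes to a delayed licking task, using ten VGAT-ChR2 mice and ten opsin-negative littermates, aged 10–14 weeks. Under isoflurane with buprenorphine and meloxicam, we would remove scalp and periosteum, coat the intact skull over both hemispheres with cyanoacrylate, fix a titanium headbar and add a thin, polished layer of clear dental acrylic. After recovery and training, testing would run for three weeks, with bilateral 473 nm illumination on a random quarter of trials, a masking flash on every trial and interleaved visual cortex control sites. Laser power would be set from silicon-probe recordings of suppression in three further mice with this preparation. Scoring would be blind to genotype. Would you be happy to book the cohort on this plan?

The main question for this preparation is how much blue light reaches the cortex and where the rest goes. Acrylic, cyanoacrylate and bone all scatter some of it, but mouse skull is thin, and the glue and polished clear acrylic keep it usefully translucent. Because you will set power from recorded suppression through the same preparation, those losses are already included. The cap could cloud during training and testing, but sealed, intact skull generally remains usable for months.

Light that enters the brain spreads beyond the beam, and some becomes heat. Suppression may extend roughly a millimetre, which limits claims about precise borders but suits a question about a region of this size. Heating should be small at the powers usually needed, and the opsin-negative littermates would reveal behavioural effects of light alone. Stray light could also reach the eyes and act as a cue, which the masking flash and those same littermates address.

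Light absorbed by ChR2 drives inhibitory neurons, which then suppress nearby pyramidal cells. Deeper inhibitory neurons also carry the opsin, but blue light fades steeply in tissue, making substantial direct activation unlikely at calibrated power. Activity will change in connected regions, although that is part of how this cortex contributes to the task. Rebound firing at light offset is possible, and your probe recordings should show it when you choose the power.

The last step is from suppression to licking. Bilateral illumination limits compensation by the opposite hemisphere, while stimulating a random quarter of trials gives the mice little chance to anticipate or adapt. The visual cortex sites test whether suppressing an unrelated area disrupts performance. Anaesthesia and perioperative analgesics will have cleared well before testing, and leaving the skull intact keeps the risk of cortical injury low.

We would be happy to book the cohort as planned. I am fairly confident that the remaining risks are small and that your calibration and controls are adequate for the question you are asking.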